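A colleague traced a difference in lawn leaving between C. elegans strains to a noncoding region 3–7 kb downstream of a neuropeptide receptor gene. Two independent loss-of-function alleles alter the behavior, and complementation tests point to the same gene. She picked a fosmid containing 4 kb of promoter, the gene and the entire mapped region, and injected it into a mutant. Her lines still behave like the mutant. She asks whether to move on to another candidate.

She should keep this candidate. The genetics supports it, and her fosmid may simply lack necessary DNA. She chose it to cover the mapped region, but mapping finds only sequences that differ between strains. Essential elements common to both could lie tens of kilobases away, including upstream, where she supplied just 4 kb.

Her next injection should combine overlapping fosmids reaching roughly 25–40 kb beyond each end of the gene. These can recombine within the array. If the mapped region sits inside a neighboring gene, she should include that neighbor whole.

She should use about 10 ng/µL of each clone plus a fluorescent marker, with single fosmids, a compact construct and marker alone as comparisons. Each mixture needs at least three independent lines, each assayed at least three times.

If only the combination rescues, she should test a version with the receptor disrupted and trim each end, since the suggested distances rest on one locus. If nothing rescues, she should widen the span or add complex genomic carrier DNA before abandoning the gene.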